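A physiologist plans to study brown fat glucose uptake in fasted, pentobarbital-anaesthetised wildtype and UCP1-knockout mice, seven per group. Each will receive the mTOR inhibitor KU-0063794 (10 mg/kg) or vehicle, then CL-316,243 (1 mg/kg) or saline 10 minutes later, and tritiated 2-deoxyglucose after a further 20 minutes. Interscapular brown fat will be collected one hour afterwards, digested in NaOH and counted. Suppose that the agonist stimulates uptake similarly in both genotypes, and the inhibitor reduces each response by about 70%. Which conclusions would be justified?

Acute β3-stimulated glucose uptake in brown fat does not require UCP1 under these conditions, and most of it is sensitive to KU-0063794, supporting a role for mTOR in both genotypes.

The knockouts respond normally, and the inhibitor removes a similar fraction of each response. A drug-induced change in UCP1 abundance cannot explain this. Ninety minutes is too short to substantially alter a protein that turns over in days, and the same inhibition occurs in mice with no UCP1 at all. KU-0063794 inhibits both mTORC1 and mTORC2, so the responsible complex is not identified, and the remaining 30% could reflect incomplete inhibition or another pathway.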